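Cell biologists tend to assume that washing out a drug restores their assay. Yet a week after bafilomycin is removed, cells that otherwise look senescent can still fail the standard senescence stain, probably because the lysosomal enzyme behind it remains disrupted.

Errors can also run upward. A competing drug should reduce fluorescent tracer binding to live cells, but at room temperature, low doses of one β2-receptor drug increase the signal, possibly by drawing receptors to the surface. Both readouts rely on cell behavior that the treatment may change.

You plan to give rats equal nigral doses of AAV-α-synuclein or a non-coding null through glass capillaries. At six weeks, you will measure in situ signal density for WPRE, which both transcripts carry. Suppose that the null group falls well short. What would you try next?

Again, cells stand between input and readout, so altered processing can masquerade as altered input.

| Case | Variable | Suspected step | Error |
|---|---|---|---|
| Senescence | Bafilomycin | Enzyme function | Low |
| Binding | Competitor | Receptor traffic | High |
| AAV | No reading frame | RNA export or survival | Low |

A well-delivered null can therefore look underdosed. Expect faint puncta where the coding vector fills cells, even if the null dose is higher and α-synuclein kills neurons. No correction factor is known.

Your next move is to rescore, since injecting more risks gliosis. Set a threshold against uninjected tissue that preserves isolated puncta. Across serial sections, divide the nigral territory containing labeled cells by total nigral area. If equal delivery needs quantitative support, measure vector DNA in a cohort taken before degeneration.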